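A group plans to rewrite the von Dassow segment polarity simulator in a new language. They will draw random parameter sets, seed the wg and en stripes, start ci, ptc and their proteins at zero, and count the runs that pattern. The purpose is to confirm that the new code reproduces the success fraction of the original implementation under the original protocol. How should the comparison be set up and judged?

A screen draws parameters θ from a distribution D, integrates the equations from a start s, and applies a scoring rule. Write Y(θ, s) = 1 for a pass and 0 for a failure. The expected success fraction is p(s), the average of Y over D. It belongs to the start as well as to the equations.

That dependence is a problem when the aim is to find which sets can form the pattern. In this model, zeros for ci, ptc and their proteins miss most such sets, and starting that subnetwork at its per-set steady state outside the en stripe gives about six times as many successes.

Here the aim is to reproduce a benchmark, and the zero start is part of its definition. Two programs estimate the same p only if they share D, s and the scoring rule. Changing s would make correct code appear to disagree with the reference. The procedure follows directly.

1. Copy the original parameter ranges and sampling distributions, so that D is the same.
2. Copy the cell layout, boundary conditions and initial values, including the zeros for ci and ptc.
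3. Use the original run length and scoring rule, so that a pass means the same thing.
4. Run N independent draws and count k passes. The estimate is f = k/N. Choose N large enough to give a few hundred passes.
5. Because k is binomial, its fraction has an estimated variance of f(1 − f)/N. For a reference fraction g from M independent draws, the standard error of the difference is SE = √[f(1 − f)/N + g(1 − g)/M].
6. Treat a difference within about 2 SE as consistent with sampling error. For a much larger difference, inspect the equations, sampler, solver and scoring code.

The group should keep ci and ptc at zero and run the benchmark as planned.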